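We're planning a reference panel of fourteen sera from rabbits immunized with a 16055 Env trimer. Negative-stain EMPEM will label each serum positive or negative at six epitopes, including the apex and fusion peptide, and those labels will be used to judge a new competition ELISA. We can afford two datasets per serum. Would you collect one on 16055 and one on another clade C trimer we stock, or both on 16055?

A reference standard needs trustworthy negatives, and one of your options obtains them by asking the same question twice. Repetition reduces chance omissions, but leaves systematic ones in place. When a mixed population meets one binding partner, its lesser members may be missed every time, probably because the dominant members keep them from being seen.

On 16055, strain-specific antibodies could have that effect in both datasets. A serum containing fusion-peptide antibodies would enter your panel as a confirmed negative. If the ELISA then detected them correctly, you would count a false positive against it, and might abandon a good assay.

Take the first option. The matched trimer alone can undercount epitopes, and a related trimer can reveal the missing antibodies, especially at conserved gp41 sites. There is too little evidence to predict how many labels will change.

First confirm that your stock trimer is stable and native-like, conserves the sites of interest, and binds the sera. Divide each Fab preparation, allowing 0.5–1 mg per 15 µg trimer, and keep the two complexes separate through overnight incubation, size exclusion and imaging. Label an epitope positive if either map shows it. An apex response seen only on 16055 still counts, because heterologous probes can miss gp120 antibodies. Label the remainder "not detected", and investigate disagreements with the ELISA by epitope-mutant binding.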